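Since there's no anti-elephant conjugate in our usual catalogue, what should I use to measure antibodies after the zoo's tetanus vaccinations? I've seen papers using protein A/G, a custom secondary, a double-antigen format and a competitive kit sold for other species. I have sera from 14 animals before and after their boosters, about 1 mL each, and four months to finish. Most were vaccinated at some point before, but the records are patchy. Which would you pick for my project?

I'd pick an indirect tetanus toxoid ELISA with protein A/G-HRP. It binds elephant IgG, is available off the shelf and needs very little serum.

1. Coat overnight at 4 °C with toxoid at about 1 to 2 µg/mL in carbonate buffer, then block with 1% IgG-free BSA, since protein A/G binds bovine IgG.
2. Pilot three pairs, diluting sera serially from 1:100 and trying conjugate at 1:5,000 to 1:20,000. Incubate each for an hour and develop with TMB.
3. Pool strong post-booster sera as a standard for every plate, and freeze everything in small aliquots.
4. Check specificity with uncoated wells and by preincubating sera with soluble toxoid, which should remove most of the signal. Your pre-booster sera cannot be assumed negative.
5. Run each animal's pair in duplicate on the same plate, reporting arbitrary units and fold change. Animals starting high may rise little, and human protective thresholds aren't validated for elephants.

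If the pilot isn't working within a month, switch to a double-antigen assay, which is species independent and also the better choice if you need a ready-made kit. A competitive kit is reasonable provided it needs no species-specific conjugate and your sera dilute in parallel with its standard. Its dilution and cut-off may not suit elephants, since any nonspecific blocking by serum reads as antibody, so you would need to titrate known negative and positive elephant sera before calling animals seropositive. Raising a custom secondary would consume most of your four months, though an elephant herpesvirus laboratory might share one.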